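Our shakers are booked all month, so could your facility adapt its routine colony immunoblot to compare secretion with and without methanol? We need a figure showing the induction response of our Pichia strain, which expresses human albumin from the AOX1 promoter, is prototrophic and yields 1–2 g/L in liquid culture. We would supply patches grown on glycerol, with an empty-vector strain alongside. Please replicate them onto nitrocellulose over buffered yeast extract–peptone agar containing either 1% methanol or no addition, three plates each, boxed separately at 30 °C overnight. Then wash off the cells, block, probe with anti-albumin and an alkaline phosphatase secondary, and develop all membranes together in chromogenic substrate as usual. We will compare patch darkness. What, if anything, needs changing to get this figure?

The strain should manage on these plates, since yeast extract and peptone will sustain it overnight, and separate boxes keep methanol vapour off the controls. But the plates without methanol have no glycerol either, so once the carryover is consumed, AOX1 will be derepressed. I'd expect a little expression there, perhaps a percent or a few of the induced level.

Would that show? If your 1–2 g/L comes from roughly 20 g/L of dry cells over three days, a milligram of cells makes something like 10–20 µg overnight. A patch that size would deliver it onto about a square centimetre of membrane. Even 1% is 100–200 ng, and alkaline phosphatase detection picks up nanograms. So the uninduced patches could be quite dark, while the induced ones would probably be far beyond the range where colour tracks amount. A hundredfold induction could look slight.

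The empty vector won't reveal that, because it makes no albumin. Shorter development would lighten everything, but wouldn't undo saturated antibody binding. Adding glycerol to the control should give a paler patch, though the figure would then mix release from repression with the response to methanol. What we really need is a sample we can dilute, and we can get that without a shaker.

Let's keep your two media, triplicate plates and separate boxes, but grow the patches on low-protein-binding filters over thin agar, so the albumin passes through. We'll elute equal, generous plugs from beneath them and dot serial dilutions onto nitrocellulose beside albumin standards taken through the same agar extraction. We'll also resuspend each patch and read its optical density, since methanol supports extra growth. Your figure can then show albumin per unit of cells, read from the dilutions that fall within the standard curve.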